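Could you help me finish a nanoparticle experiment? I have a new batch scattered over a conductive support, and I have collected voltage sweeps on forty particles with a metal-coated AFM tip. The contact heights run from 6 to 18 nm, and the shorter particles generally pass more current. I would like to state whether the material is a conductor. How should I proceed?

Even insulating particles can appear conductive at tip heights up to about 20 nm, because leakage can extend far beyond tunnelling range. Your forty particles therefore settle nothing yet. The reach differs between labs and is sometimes just a few nanometres, so determine it locally.

Keeping substrate, tip type and settings unchanged, measure insulating and conducting reference particles covering your heights and beyond. Graph near-zero-bias dI/dV against contact height. Find where the insulator drops to noise while the conductor stays high, and credit your material only with slopes recorded above that height.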